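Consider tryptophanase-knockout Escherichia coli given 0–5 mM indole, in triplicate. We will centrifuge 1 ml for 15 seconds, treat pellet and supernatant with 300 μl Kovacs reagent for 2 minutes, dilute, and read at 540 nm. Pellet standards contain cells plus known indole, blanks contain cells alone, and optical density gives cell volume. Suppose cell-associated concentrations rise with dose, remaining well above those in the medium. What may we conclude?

Because the knockout cannot make indole, the signal above the cell blank comes from the added compound. Standards containing cells account for the effect of cell material on colour development. If the apparent accumulation were nevertheless false, the fault would have to lie in something that neither control experiences.

The clearest candidate is medium left with the pellet, since its indole would also rise with dose. A millilitre of dense culture contains roughly 1–2 μl of cells, and careful removal of the supernatant leaves a broadly similar volume of liquid. This would add about one medium concentration to the calculated cellular value. Producing a tenfold excess through carryover alone would require roughly 10–20 μl, a conspicuous drop. Carryover could thus matter for a marginal excess, but is unlikely to explain values well above the medium.

The conversion from optical density to cell volume is also invisible to the controls. An error of roughly twofold is conceivable and would shift all the absolute concentrations, but it would neither create the dose dependence nor erase a large enrichment.

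There is also a good physical reason for the result. Indole is small, uncharged and hydrophobic, so it crosses membranes readily and partitions into lipid and other hydrophobic cell material. Kovacs reagent extracts this indole along with the dissolved fraction. The total per unit cell volume can therefore greatly exceed the external concentration even when the free concentrations inside and outside are equal.

The supported conclusion is that these cells take up or bind external indole in a dose-dependent way and hold more per unit volume than the medium, without needing tryptophanase. Passive partitioning is the likeliest explanation. The values are approximate total cell-associated concentrations, usable as a calibration against external dose, and do not establish active transport or an elevated free cytoplasmic concentration.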